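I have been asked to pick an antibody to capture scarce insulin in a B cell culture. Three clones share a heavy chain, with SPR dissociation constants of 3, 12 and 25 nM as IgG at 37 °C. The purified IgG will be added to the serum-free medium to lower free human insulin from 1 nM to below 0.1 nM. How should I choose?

These are close affinities, and close rankings can fail when a molecule is measured in one form and used in another. Anti-insulin antibodies can, for unknown reasons, change order when expressed as B cell receptors. But that requires a change of format, and mine will remain soluble IgG. The B cells only share the dish with it, so expressing the clones on cells would tell me nothing useful.

I'll choose by SPR and take the 3 nM clone. With antibody in excess, the free fraction of insulin is about KD/(KD + binding sites). I'll add 50 nM IgG, giving 100 nM sites, which should leave about 0.03 nM insulin free.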